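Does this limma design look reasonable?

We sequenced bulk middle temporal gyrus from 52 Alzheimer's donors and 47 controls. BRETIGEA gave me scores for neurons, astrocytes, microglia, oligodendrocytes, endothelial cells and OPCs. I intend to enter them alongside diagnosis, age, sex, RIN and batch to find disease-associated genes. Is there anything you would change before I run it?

I would drop OPCs and keep the other five. BRETIGEA produces a score even when markers share little signal, and its OPC markers intercorrelate at around 0.1 in aged cortex, versus 0.4–0.8 for other types.

Confirm this by computing the median pairwise Pearson correlation among each type's top 100 markers, treating those figures as rough guides. Then rescore 100 times using 50 random markers from the top 500 (25 from 250 for OPCs) and correlate the runs. Remove any type showing both weak marker agreement and poor repeatability.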